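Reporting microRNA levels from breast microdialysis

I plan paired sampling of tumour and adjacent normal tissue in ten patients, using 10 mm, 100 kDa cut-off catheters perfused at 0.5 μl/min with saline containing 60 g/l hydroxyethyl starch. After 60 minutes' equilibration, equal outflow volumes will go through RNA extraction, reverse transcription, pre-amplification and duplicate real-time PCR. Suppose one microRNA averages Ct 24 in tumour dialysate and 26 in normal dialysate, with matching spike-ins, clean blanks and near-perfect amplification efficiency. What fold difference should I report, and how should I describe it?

If your number proved misleading despite clean controls, I would look at passage from tissue into the catheter, which spike-ins added afterwards cannot check.

The membrane will exclude vesicles and strongly restrict large carriers, including argonaute 2 complexes near its cut-off. That cut-off is not absolute, though, and free microRNA is only about 7 kDa. Your Ct values and clean blanks show that this target gets through. Both sites use the same membrane, so exclusion limits which pool you sample without undoing the comparison.

Recovery could also differ between dense tumour and fatty normal breast. To create the whole effect, it would have to be fourfold higher in tumour. Identical catheters, slow flow and colloid to limit fluid loss make that unlikely, although a smaller bias is plausible and prevents an exact conversion to tissue concentration.

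Report an approximately fourfold higher level in tumour dialysate, since two cycles at near-perfect efficiency gives 2² = 4. Describe it as the relative abundance of extracellular microRNA recovered by 100 kDa microdialysis, per equal dialysate volume, compared with paired adjacent tissue. Calculate the confidence interval from the ten paired Ct differences, and avoid calling it cellular expression or total interstitial concentration.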